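A yeast geneticist would naturally assume that an enzyme which keeps cutting a chromosome will kill the cell. Yet I read that fission yeast can survive a cut near a dispensable tip by losing that tip and acquiring a new end. Scored by killing, an efficient enzyme looks idle.

Immunologists have similar trouble when they select T cell receptor chains by whether the cells multiply on meeting a tumour. Some chains enable killing without measurable division, possibly because division needs further stimulation. Both tests wait for a consequence that the activity need not have.

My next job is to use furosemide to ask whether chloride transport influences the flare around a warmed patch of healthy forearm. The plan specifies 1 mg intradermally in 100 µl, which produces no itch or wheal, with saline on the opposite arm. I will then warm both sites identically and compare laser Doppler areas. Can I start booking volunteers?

The design treats the injection as inert because two consequences are missing. Dilation corresponds to the DNA cutting or tumour killing, while itch and wheal correspond to yeast death or T cell division. Vessels might open through unfelt nerve activity, or respond directly to the solution. I would then credit the extra area to a stronger heat response. Unlike the geneticist, I already have a suitable readout, and only need to use it on the pretreatment alone.

So the plan is not ready. Flare can occur with no itch or wheal: about 3 cm² from saline, and another 3–4 cm² from this dose. Not every laboratory finds the same, so I need our own values. I will add unheated drug and saline sites, scanned at baseline and every minute for ten minutes, and again whenever the heated sites are read. I will subtract their difference from the heated difference, cautiously, since overlapping areas need not sum.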